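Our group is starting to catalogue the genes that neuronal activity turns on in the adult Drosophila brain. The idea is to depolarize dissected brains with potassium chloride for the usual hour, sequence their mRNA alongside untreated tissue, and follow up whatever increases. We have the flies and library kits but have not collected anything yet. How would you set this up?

The most valuable change is to extend the treatment to about 90 minutes. The familiar hour works for neurons fired through light- or heat-activated channels, whereas the response to KCl develops later. Stopping at 60 minutes tends to produce a short catalogue made up mostly of stress genes, which you could mistake for the activity program. Waiting should give you substantially more genes and larger changes.

Use 85–90 mM KCl, lowering NaCl to keep osmolarity constant. Expose the brains without interruption and transfer them directly to lysis buffer. Collect two controls, one straight from dissection and one held equally long in normal saline, to separate potassium's effects from those of incubation.

Support for the exact timing is thin, so pilot 60, 90 and 120 minutes by qPCR if you can. Measure hr38, sr and a heat-shock transcript, and sequence the earliest point with convincing activity markers that stress no longer overshadows.

Finally, retest promising genes with optogenetic or thermogenetic stimulation. Expect only a small minority to respond to all three stimuli.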